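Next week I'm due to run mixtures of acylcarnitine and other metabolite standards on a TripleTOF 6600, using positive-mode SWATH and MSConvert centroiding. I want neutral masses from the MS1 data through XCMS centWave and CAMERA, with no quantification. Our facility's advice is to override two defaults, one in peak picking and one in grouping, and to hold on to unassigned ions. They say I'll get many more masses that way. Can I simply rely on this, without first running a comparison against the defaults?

Yes, provided the two changes are disabling the prefilter and lowering the peak-shape correlation cutoff. The benefit is established for your instrument, acquisition mode, conversion route and sample type, so you don't need the comparison.

By default, centWave only considers a mass trace if three of its scans exceed an intensity of 100. In data like yours, the protonated molecules mostly get through, while roughly seven in ten accompanying adducts and fragments vanish. Almost no sodium adducts remain. You would see your standards in the table, yet CAMERA would lack the related ions needed to calculate a mass for at least half of them. Low abundance is the probable explanation, though conversion could be altering the intensity scale. The fix works either way.

1. Use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`. The `c(0, 0)` does most of the work, leaving around 90% of compounds with a companion ion instead of around 50%. Allow for a table about two and a half times as long. Reducing `snthresh` brings back still more companions.
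2. Group by retention time, mark isotopes, and call `groupCorr` with `cor_eic_th` below its default before annotating adducts. More compounds get annotated this way. Treat your facility's number as a working choice, since neither the optimum nor the rate of wrong merges has been pinned down.
3. List ions without partners as tentative [M+H]+. For additional recovery, give groups formed on retention time alone to findMAIN or mzAdan.
4. Match the resulting masses to your list of standards. CAMERA still overlooks or misassigns about one in five with the filter off, so individual assignments need this ordinary confirmation.

Skip the run at the defaults, and process all your mixtures with the prefilter disabled.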